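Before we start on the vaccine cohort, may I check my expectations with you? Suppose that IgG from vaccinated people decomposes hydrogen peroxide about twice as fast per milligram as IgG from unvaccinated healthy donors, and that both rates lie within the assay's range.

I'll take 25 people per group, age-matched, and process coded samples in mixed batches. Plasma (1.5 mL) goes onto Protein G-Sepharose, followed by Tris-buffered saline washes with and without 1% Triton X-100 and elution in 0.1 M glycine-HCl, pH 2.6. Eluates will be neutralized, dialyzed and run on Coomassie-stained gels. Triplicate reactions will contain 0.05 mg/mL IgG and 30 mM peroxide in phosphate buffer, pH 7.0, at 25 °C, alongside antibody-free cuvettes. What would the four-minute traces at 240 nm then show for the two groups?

I'll begin with the size of the signal. Peroxide has an extinction coefficient of about 43.6 per molar per centimetre at 240 nm, so 30 mM gives an absorbance near 1.3 in a 1 cm quartz cuvette. The IgG adds roughly 0.1 or less, and any Triton surviving the washes adds a constant offset, so the slopes should be readable.

Could the reaction outrun the measurement? A fall of 0.1 consumes about 2.3 mM peroxide, only 8% of the supply, and produces about 1.15 mM oxygen. That is near the solubility of pure oxygen, so much faster reactions could form bubbles as well as curve through substrate depletion. Since both rates are within the assay's range, I expect usable initial slopes.

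I also wonder about catalase carried over from blood. At roughly 50,000 units per milligram, about 10 ng/mL would give a fall near 0.02 per minute. That is only 0.02% of the protein in the cuvette, which Coomassie would miss. Against that, Protein G selection and detergent washing should remove most catalase, and pH 2.6 dissociates and largely inactivates it. More importantly, I am taking the twofold difference in IgG activity as given. To obscure it, surviving catalase would have to rival the IgG's own activity after all those steps, and nothing here suggests that it would. In the real cohort, though, a clean gel alone would not prove that the antibodies are the catalyst.

I therefore expect both groups to start near 1.3 to 1.4 and decline approximately linearly at first, while the antibody-free cuvettes stay almost flat. After blank subtraction, the vaccinated group's average initial slope should be about twice as steep. For illustration, if control IgG lowers the absorbance by 0.04 over four minutes, IgG from vaccinated donors should lower it by about 0.08.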